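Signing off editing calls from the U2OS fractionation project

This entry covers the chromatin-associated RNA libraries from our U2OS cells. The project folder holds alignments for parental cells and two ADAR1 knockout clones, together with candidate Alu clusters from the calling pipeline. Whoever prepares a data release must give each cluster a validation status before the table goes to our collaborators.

Chromatin RNA is rich in introns, where ADAR2 can keep much Alu editing going without ADAR1.

1. Add an ADAR1/ADAR2 double knockout, since our clones may retain almost half the real signal.
2. Recount G/(A+G) in well-covered parental clusters, so missing reads cannot mimic loss.
3. Pass clusters reduced at least 85% in the double knockout, our editing-free baseline. Fail unchanged ones and flag the others.
4. Use single knockouts only for ADAR1 dependence, because ADAR2 remains.
5. Compare both knockout types to check our residual, as other labs' results vary.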